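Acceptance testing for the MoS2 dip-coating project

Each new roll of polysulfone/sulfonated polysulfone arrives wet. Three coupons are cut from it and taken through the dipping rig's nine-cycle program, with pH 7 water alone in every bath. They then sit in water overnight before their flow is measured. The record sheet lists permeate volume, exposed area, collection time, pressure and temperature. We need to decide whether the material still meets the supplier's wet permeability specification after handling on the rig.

A reading taken as soon as pressure is applied can overstate permeability, because the polymer has not finished compacting. The ordinary wet test at steady flow is the right one here.

1. Check what the baths contained. When polycation and MoS2 have been deposited, the fresh film can detach in water, and it needs 10 minutes at 60 °C before storage. These coupons met only water, so they have no film to lose.
2. Transfer them directly to storage water and keep them wet during mounting. Oven treatment would lower their permeability and could make a good roll fail a specification written for wet material.
3. Run pure water at the supplier's stated pressure and temperature until successive readings agree. This allows for compaction and keeps viscosity comparable.
4. Divide the permeate volume in liters by the product of area in square meters, time in hours and pressure in bar. This puts all coupons on the same basis.
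5. Accept the roll if the values lie within specification. They describe the support itself and can be taken at face value.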